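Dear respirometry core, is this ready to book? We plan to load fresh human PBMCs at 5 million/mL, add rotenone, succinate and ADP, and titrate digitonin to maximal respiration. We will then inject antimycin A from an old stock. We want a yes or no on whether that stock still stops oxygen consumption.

Your plan tunes a reagent on one response and then measures another in its presence. That can mislead, because the best dose for the first may impair the second.

In PBMCs, this titration is biphasic and its peak is an overdose. For unknown reasons, it pushes uncoupled capacity below ADP-stimulated capacity in a full protocol. Anyone reporting those capacities should choose digitonin from full runs in which both are high and about equal.

You, however, only need some respiration to inhibit. Even with excess digitonin, you will have a clear rate just before the injection, and working antimycin will collapse it to a small residual. Book the session, titrate to the peak as planned, and look for that fall.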